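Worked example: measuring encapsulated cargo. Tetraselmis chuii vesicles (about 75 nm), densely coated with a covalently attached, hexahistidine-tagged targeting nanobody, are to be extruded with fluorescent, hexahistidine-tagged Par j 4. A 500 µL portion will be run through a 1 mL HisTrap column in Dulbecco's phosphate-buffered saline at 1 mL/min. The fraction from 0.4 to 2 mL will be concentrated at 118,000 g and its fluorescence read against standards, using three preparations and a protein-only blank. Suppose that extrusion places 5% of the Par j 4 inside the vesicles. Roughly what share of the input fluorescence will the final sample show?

A HisTrap column captures accessible hexahistidine tags on immobilised nickel. The intended separation is that free Par j 4 binds while encapsulated Par j 4, hidden behind a membrane, flows through. That would leave about 5% of the input fluorescence in the collected fraction.

These vesicles, however, carry many exposed hexahistidine tags on their nanobody coat. Even if they enter the bead pores poorly, they can attach to bead surfaces through several tags at once, and the buffer contains no imidazole to compete. Because the nanobody is covalently attached, the vesicle and its cargo stay on the column with it.

The final sample will therefore show far less than 5%, probably close to the protein-only blank. Centrifugation cannot recover vesicles that never left the column, and all three preparations would misleadingly suggest failed loading.

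To measure encapsulation, remove free Par j 4 by size-exclusion chromatography, or use a nanobody whose tag has been removed. Check vesicle recovery by counting particles before and after separation.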